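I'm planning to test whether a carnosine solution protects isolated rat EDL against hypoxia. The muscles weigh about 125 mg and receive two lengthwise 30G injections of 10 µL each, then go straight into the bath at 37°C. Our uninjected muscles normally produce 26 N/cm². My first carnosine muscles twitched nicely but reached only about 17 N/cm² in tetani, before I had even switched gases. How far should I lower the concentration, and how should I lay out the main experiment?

Keep the concentration for now. Two needle passes alone can cost an EDL about 30% of its maximal force, although the track looks negligible. Your predicted vehicle value is therefore 26 × 0.7, or about 18 N/cm². Tolerated solutions can come in somewhat lower, so 17 does not establish toxicity.

First pilot untreated, needle-only and vehicle muscles on the same timetable. Test them at 100–200 Hz, as good twitches can conceal the injury. Expect untreated muscles near 26 and the other two groups close together, because this much saline adds no apparent harm. If vehicle is clearly worse, examine its composition and volume. The 0.7 has only a small evidence base, so substitute your own vehicle-to-untreated ratio.

Then compare carnosine with vehicle, using identical needle paths. Should you need stronger muscles, try shortening or dropping a pass in all injected groups before cutting volume.

For protection, divide each muscle's force after hypoxia by its own baseline taken after injection. Present absolute specific force too, since a better retained fraction can still leave muscles weaker than uninjected ones.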